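Five days after fertilization, a zebrafish pancreas can glow brightly with a reporter, yet a drug-triggered killing transgene leaves some of its enzyme-making cells alive. Probably the youngest switch it on only after the drug is gone. A bright tissue, you see, doesn't guarantee an active transgene at every stage of development.

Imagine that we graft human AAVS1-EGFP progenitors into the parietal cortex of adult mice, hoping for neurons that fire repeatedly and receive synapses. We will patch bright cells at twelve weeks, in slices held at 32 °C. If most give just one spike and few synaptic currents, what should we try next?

Again we are relying on a transgene in cells of mixed maturity, where a whole stage can slip through. The fish cells escape killing, and ours might escape the pipette, leading us to abandon a useful graft. In the fish, starting later helps. Here waiting could make things worse, because EGFP can be silenced as progenitors become neurons, even at AAVS1. The mature cells we want may be dark, though that needs testing.

So before changing the differentiation protocol, stain for human nuclear antigen, and compare native green brightness in immature DCX-positive cells and more mature NeuN-positive ones. Then patch dim and dark cells with a red dye in the pipette, confirm that they are human, and see whether they outperform the bright ones.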